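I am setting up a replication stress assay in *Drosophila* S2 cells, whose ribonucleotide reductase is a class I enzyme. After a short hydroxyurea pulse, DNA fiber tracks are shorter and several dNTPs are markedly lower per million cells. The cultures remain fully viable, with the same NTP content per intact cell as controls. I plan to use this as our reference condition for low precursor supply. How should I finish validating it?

Your reference condition is sound. Extra caution is needed when a drug slows forks but leaves the reductase active. Unused dNTPs then tend to build up, although cell death or increased NTPs can make them appear scarce. Your cells rely on the class that hydroxyurea inhibits, and neither distortion is present, so take the decrease at face value.

1. Repeat a short dose and time series with viability and DNA profiles, and choose the mildest pulse that slows forks.
2. Filter matched cell numbers into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and measure all eight dNTPs and NTPs.
3. Report each dNTP per million intact cells and as a fraction of control. Dividing by summed NTPs should give the same fold changes while those remain stable.
4. Accept the condition if several dNTPs again fall clearly, noting any early S phase enrichment that could shift the averages.

Reports disagree about how individual pools respond, so establish which ones fall reproducibly in your own S2 stock.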